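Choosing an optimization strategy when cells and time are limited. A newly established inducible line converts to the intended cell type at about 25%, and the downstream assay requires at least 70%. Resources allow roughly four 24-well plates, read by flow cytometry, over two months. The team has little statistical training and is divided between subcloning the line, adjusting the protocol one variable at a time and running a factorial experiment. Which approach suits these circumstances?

I would subclone first, then run a small factorial on the best clone. New inducible lines often mix strong and weak expressers, which protocol changes rarely fix. Testing one variable at a time uses too many rounds and misses interactions.

Start cloning now, since it takes three to four weeks. Meanwhile, use plate one for an inducer titration, such as 0, 0.1, 0.5 and 2 µg/mL doxycycline, measuring both the transgene protein or reporter and the lineage marker. If mainly high expressers convert, cloning should pay off. If expression is uniformly high, go straight to the factorial.

On plate two, screen eleven clones and the original line in duplicate, and freeze the best three. On plate three, test two levels each of seeding density, induction length and medium. That gives eight combinations in triplicate. Make the levels well separated, such as a threefold difference in density. If you are converting pluripotent cells to endothelium, compare your induction base with plain DMEM/F12, and swap induction length for day 2 replating versus none, since either can raise conversion substantially, depending on the factor. The analysis needs only a plot of all eight conditions and a comparison of the averages for each variable's two settings.

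Save plate four to confirm the winner and runner-up on separate passages, counting cell yield as well as percentage.

If cloning is impractical, sort the brightest 10 to 20% of reporter-positive cells, provided you can do so without triggering differentiation. If you plateau near 50%, magnetic enrichment on a surface marker may close the gap.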